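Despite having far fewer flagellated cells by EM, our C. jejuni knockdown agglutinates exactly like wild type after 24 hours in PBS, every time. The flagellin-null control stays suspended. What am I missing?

Most likely PBS is masking a partial defect. A reduced number of flagellated cells can still form clumps and trap their neighbours, so the knockdown may reach the same endpoint more slowly. The null shows that flagella are needed, but not how many.

Try Mueller-Hinton broth with 0.002% Tween-20 (10 µL of 1% stock per 5 mL), alongside PBS and plain broth. The detergent may weaken adhesion enough to separate the strains, though it won't necessarily work for every mutant. Leave glass tubes at room temperature and read the top 1 mL at 24 hours, since the gap can close by 48.

Earlier readings may help too, so run a time course with all three strains, reading at 0, 1, 2, 4, 6 and 24 hours. Use a separate undisturbed tube for each point, sample the top at a fixed depth, and compare the time to half clearance across three cultures. Try starting OD600 values of 1.0 and about 0.3, since fewer collisions should help expose a partial defect. Then fix the conditions, repeat with fresh cultures, and report every medium tried.

If the curves still overlap, check whether the EM and assay cells are really equivalent. Knockdown strength can vary with growth conditions, and fragile filaments can break during grid preparation, exaggerating the loss. Split one culture for both measurements and image the starting suspension. Many detached filaments would suggest breakage.

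A useful calibration is to mix wild type and null so that 10, 25 and 50% of the cells are wild type. If a mixture resembling your knockdown settles normally, the assay can't resolve that defect in that medium, and I'd rely on flagellar counts and swimming measurements instead.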